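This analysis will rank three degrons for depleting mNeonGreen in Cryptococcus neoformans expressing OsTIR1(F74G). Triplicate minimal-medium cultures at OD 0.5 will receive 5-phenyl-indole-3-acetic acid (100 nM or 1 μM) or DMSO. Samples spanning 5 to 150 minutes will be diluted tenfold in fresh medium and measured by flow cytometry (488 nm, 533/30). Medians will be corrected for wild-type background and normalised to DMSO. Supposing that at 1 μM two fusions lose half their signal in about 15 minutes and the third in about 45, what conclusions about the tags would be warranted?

Your cytometer reports green fluorescence per cell, which comes from folded, mature mNeonGreen plus autofluorescence. Subtracting wild-type background handles the latter, provided your starting signals are comfortably above it.

Could the auxin dim the fluorophore without any degradation? Indoles can quench fluorescence, but collisional quenching generally needs millimolar concentrations, roughly a thousand times your highest dose, and the mNeonGreen chromophore is shielded inside its barrel. The compound also absorbs negligibly at 488 nm. If nothing were being degraded, you would expect essentially flat curves. Even real quenching should follow uptake and affect all three fusions similarly, since they share a fluorophore. It would not readily produce a threefold difference that depends on the tag. A strain lacking the degron or OsTIR1 would confirm this, but your reading doesn't hinge on it.

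Timing is the other consideration. Tenfold dilution leaves 100 nM auxin in your high-dose samples, so degradation can continue while tubes wait. A minute or two would barely affect a 30-minute gap, so reading promptly and consistently is enough. Growth dilution won't explain the result either, because doubling takes hours and is shared by the DMSO controls.

You can conclude that all three tags support auxin-induced depletion, and that two deplete this reporter about three times faster than the third at 1 μM. Treat the faster pair as tied unless the 100 nM curves or final plateaus separate them. Report 15 and 45 minutes as times to half signal, since they include uptake and continuing synthesis as well as proteolysis. Either fast tag is the better starting choice for rapid depletion, although you should compare raw DMSO signals for signs of basal destabilisation, which normalisation hides, and expect the exact rates to vary with the target protein.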